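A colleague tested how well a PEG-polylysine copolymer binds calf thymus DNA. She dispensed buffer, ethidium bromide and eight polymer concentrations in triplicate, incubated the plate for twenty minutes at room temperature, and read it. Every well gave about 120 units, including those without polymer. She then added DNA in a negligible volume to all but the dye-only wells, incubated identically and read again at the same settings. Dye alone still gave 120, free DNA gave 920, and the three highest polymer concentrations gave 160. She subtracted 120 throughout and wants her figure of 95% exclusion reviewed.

Her calculation stands. A single dye-only blank misleads when the polymer itself dims the dye. PNIPAm-graft-PEG-block-polylysine copolymers, for instance, can lower ethidium fluorescence by roughly a quarter without DNA, although that figure is preliminary and needs measuring in each system. Where this happens, a sample level with dye alone can still contain accessible DNA, and each polymer concentration needs its own polymer-plus-dye blank.

Her first read settles the matter. The wells then held polymer and dye without DNA, at every concentration and under the assay conditions, and they all matched dye alone. This polymer does not measurably quench the free dye in her buffer, so the ordinary analysis applies.

1. Average the triplicates and take the dye-only reading, 120, as the background for all wells.
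2. Subtract it from the free DNA reading to obtain the full signal, which is 920 − 120 = 800.
3. Subtract it from each sample. At the highest concentrations, this leaves 160 − 120 = 40.
4. Divide by the full signal and multiply by 100. This gives 5% relative fluorescence, or 95% exclusion.
5. Plot the values and their replicate spread against the amine-to-phosphate ratio, and look for a plateau. The agreement among her top three concentrations shows that she has reached one.
6. Confirm binding by running the complexes on an agarose gel and checking that the DNA is retarded.

She should describe the result as 5% dye accessibility relative to free DNA. It does not mean that 5% of the DNA remains uncondensed. If she also wants to claim that the particles are compact, she will need light scattering, since loose complexes can exclude dye strongly too. The fluorescence plate needs no repeat and no further correction.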